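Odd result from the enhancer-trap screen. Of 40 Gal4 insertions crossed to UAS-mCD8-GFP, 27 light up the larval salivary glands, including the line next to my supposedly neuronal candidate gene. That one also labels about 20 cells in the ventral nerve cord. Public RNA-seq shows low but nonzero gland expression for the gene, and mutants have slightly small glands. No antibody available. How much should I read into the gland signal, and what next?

Read very little into it. Larval salivary gland expression is a well-known background feature of Gal4 enhancer traps, particularly P{GawB} lines, probably because of a cryptic gland enhancer in the vector. With 27 of 40 positive, that is almost certainly what you are seeing. The 20 nerve cord cells are the more informative pattern, although they could reflect a neighbouring gene.

The other evidence is weak too. Low RNA-seq counts could come from attached fat body, and slightly small glands could reflect smaller or delayed larvae, or genetic background.

I'd do HCR or single-molecule FISH for the transcript on glands and nerve cord together, with GFP marking the trapped cells. Include a no-probe control and ideally a transcript-null mutant, because glands readily trap probe. A T2A-Gal4 insertion in the gene is a good independent reporter if one exists.

Meanwhile, remeasure the glands relative to body size in stage-matched, uncrowded larvae, using the mutant over a deficiency. If the difference disappears and FISH is negative, concentrate on the neurons. If it holds, compare gland knockdown using fkh-Gal4 with neuronal knockdown using nSyb-Gal4, with two independent RNAi lines. GawB-derived hsp70-Gal4 is another gland option: at 25°C without heat shock, its larval expression appears confined to the glands. Check each driver with GFP first, since gland drivers often express elsewhere and some neuronal ones, notably elav-C155, also express in the glands.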